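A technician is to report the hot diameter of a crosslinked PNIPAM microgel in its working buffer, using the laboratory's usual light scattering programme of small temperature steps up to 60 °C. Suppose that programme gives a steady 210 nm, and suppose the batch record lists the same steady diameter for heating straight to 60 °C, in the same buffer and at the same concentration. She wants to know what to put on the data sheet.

**1. How does such a reading come about, and when can it mislead?**

The instrument warms a little, waits, and calculates size from how fast the particles diffuse. The programme assumes that each temperature has one equilibrium size. Uncrosslinked PNIPAM in water breaks that assumption: the holds slow its passage through the transition and leave larger particles than a direct jump would. Its size change should therefore be measured with a jump at a stated rate.

**2. Which fact settles the matter for this microgel?**

Both heating routes give the same stable hot size in the medium she uses. Crosslinking alone would not have settled it, because it cannot be taken for granted that a microgel equilibrates at every step. The agreement shows directly that choosing between these two programmes does not change her answer.

**3. What belongs on the data sheet?**

The stepped result stands. She should enter 210 nm at 60 °C, give the buffer, concentration, size weighting and programme with its timings, and keep using the usual steps for this microgel.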